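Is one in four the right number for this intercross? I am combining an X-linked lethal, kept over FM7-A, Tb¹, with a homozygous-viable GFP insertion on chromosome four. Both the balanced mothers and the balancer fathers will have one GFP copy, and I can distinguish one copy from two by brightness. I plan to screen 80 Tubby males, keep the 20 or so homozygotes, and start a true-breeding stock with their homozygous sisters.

Expect essentially no homozygous males. What you are treating as the fathers' wild-type fourth is part of the balancer. FM7-A consists of Ts(1), marked with Bar and Tubby, and Ts(4), an unmarked fourth bearing the rDNA and vital genes from the end of the X.

Write the father as Ts(1)/Y; Ts(4)/GFP, then check the son you want. He would be Ts(1)/Y; GFP/GFP, with no X tip at all, and would die. His homozygous sisters can live because their other X has a tip, though you should not count on a full quarter of them. As the lethal removes all non-balancer sons, no male is left to found your stock.

The simplest solution is to put the lethal over FM7c, choosing a version you can distinguish from your insertion, and then select two GFP copies in both sexes. Doing so also removes any remaining Ts(4). The evidence for this rearrangement concerns the distributed FM7-A strain and does not implicate other FM7 balancers. To keep Tubby sorting, add the X-tip duplication Dp(1;f)1187 and check male yield in a small cross before expanding.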